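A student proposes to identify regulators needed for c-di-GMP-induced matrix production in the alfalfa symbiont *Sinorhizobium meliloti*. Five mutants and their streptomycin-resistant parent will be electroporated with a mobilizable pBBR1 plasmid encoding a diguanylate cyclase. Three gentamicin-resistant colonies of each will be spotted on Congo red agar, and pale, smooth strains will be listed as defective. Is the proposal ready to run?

The design takes growth on an antibiotic as evidence that an entire construct works. Selection, however, preserves only what survival requires, and other parts can be lost unnoticed. A clone with a disabled cyclase would never experience the intended rise in c-di-GMP. It would be pale and smooth whatever its genotype, adding a false regulator to the list.

One precedent makes this worth testing. In *Pseudomonas putida*, pBBR1 plasmids bearing the cyclase gene rup4959 were reported to rearrange with electroporation but not with conjugation. The evidence is slight and the cause unknown, so mating is a precaution in *S. meliloti*, without being a proven requirement.

The student should transfer the plasmid by overnight triparental mating with an *E. coli* donor and a pRK600 helper, using selective plates on which each parent alone fails to grow. At least 50 exconjugants per strain should be scored once the parent has developed its phenotype. Plasmids from smooth strains should then be digested beside the original, where an altered pattern would reveal rearrangement. A regulator belongs on the list only if the plasmid is intact, smoothness persists after curing and remating, and complementation restores the response.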